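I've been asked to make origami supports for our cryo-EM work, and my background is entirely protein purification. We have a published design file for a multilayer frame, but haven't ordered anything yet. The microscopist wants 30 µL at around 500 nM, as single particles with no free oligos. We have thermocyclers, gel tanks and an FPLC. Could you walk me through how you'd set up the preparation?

I'd fold in bulk, remove staples by PEG precipitation and size exclusion, then concentrate. You need 15 pmol, so start with about 100 pmol of scaffold to allow for losses.

1. Order the exact scaffold specified and desalted staples in plates, normalised to 100 µM. Check that helix ends have poly-T tails to limit stacking, then pool the staples equally.
2. Screen 50 µL folds with 50 nM scaffold, 250 nM each staple, 5 mM Tris pH 8, 1 mM EDTA, 5 mM NaCl and 12 to 24 mM MgCl2. Use the published ramp, or 67 °C for 15 minutes, then 65 to 40 °C at one hour per degree. Also try just 65 to 50 °C at 15 minutes per degree, cooling quickly to 4 °C. Many designs fold within a narrow window, and further warm time can add multimers.
3. Run ice-cooled 2% agarose in 0.5× TBE with 11 mM MgCl2. Choose the sharpest monomer band with the least dimer and well material, and confirm by negative stain.
4. Fold 2 mL in 100 µL aliquots.
5. Mix 1:1 with 15% PEG 8000 and 500 mM NaCl in folding buffer. Spin at 16,000 g for 25 minutes at room temperature and redissolve overnight.
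6. Run Superose 6 in magnesium-containing buffer. Origami elutes near the void, so dimers won't separate.
7. Concentrate gently in a 100 kDa filter, checking A260 (roughly 50 for 500 nM of a 5 MDa frame, 1 cm path, so dilute to read).

If dimers persist, add a glycerol gradient before concentrating. Test a pilot grid early, since lowering magnesium towards 5 mM often reduces clumping.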